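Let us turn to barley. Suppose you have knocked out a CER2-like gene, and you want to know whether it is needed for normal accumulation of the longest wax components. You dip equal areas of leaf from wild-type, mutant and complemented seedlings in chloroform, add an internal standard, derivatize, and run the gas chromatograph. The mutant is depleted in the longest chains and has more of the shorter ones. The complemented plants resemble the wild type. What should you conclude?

Take the profiles at face value, and conclude that the gene is needed for the normal chain-length distribution in these leaves. To document that, express each compound per unit leaf area, group the compounds by class and carbon number, and compare independent plants of each genotype. Show total wax separately, so that your reader can tell a shift in length from a general loss.

Some of you will remember that chain-length limits can mislead us with this protein family. When does that happen? It happens when we move a synthase and its partner into yeast and impose an expression regime. Two days of galactose induction may yield just more of the usual acids, where three days of constitutive expression on glucose would uncover a longer one.

Now, where did our wax come from? It came from leaves, made by barley's own elongase, and restoring the gene restored the profile. This is the kind of evidence against which we check a yeast result. So go ahead and report it, leaving the question of physical contact between the proteins for another experiment.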